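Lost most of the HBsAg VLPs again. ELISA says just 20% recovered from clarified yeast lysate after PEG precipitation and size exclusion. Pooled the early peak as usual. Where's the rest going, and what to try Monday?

My best bet is the PEG step, with particles either staying in the supernatant or coming down in a pellet that never fully redissolves. One final ELISA can't locate the loss, so Monday's job is a small run with every fraction kept.

The suspects, likeliest first:

1. The pellet isn't redissolving. Antigen would turn up in whatever I spin or filter out before the column. I'd pellet more gently, then rock overnight at 4 °C in two or three times more buffer and extract the residue again.
2. Precipitation is incomplete, leaving antigen in the supernatant. I'll try 6, 8 and 10% PEG 6000 with 0.5 M NaCl on 1 mL aliquots, overnight at 4 °C. Detergent left from lysis can shift the optimum.
3. I'm pooling the wrong part of the run. On a large-pore resin such as Sepharose CL-4B, the early UV peak can be mostly aggregates and membranes, with 22 nm particles behind it. I'll pool by ELISA. If little emerges anywhere, I'll try 0.3 M NaCl and 0.01% Tween 20 against sticking.
4. The ELISA is misleading me, since lipid, detergent and disulfide maturation all affect the signal. I'll check that dilutions agree and that a spike into lysate and pool is recovered.

On Monday I'll save lysate and set up the PEG series alongside my usual condition. On Tuesday I'll assay each supernatant, redissolved pellet and insoluble residue, then run the best sample on the column and assay the load and every fraction. Everything goes at two or three dilutions, with concentration multiplied by volume. A reducing anti-HBs blot, using an antibody that recognises denatured antigen, will show whether the roughly 24 kDa band follows the ELISA.

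If no PEG condition returns more than about half, I'll switch to adsorption on fumed silica with alkaline borate elution, or concentrate on a 100 to 300 kDa membrane before size exclusion.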